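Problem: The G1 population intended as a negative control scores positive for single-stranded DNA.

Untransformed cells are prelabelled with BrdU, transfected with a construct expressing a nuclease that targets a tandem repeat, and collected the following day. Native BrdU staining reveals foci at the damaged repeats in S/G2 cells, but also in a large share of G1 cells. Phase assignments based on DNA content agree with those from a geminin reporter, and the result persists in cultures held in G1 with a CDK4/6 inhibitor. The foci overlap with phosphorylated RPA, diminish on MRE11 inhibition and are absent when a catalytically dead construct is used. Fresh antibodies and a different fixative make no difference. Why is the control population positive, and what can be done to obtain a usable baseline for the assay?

The G1 cells are most likely positive because, after overnight nuclease expression, they really are resecting. The signal requires cutting, coincides with phosphorylated RPA and depends on MRE11, while two phase markers and the arrest support the G1 assignment. Resection is restrained in G1 but can emerge with time, possibly because recutting after repair makes breaks persistent. G1 is therefore an unsuitable negative control the following day, but may work earlier.

In ribosomal DNA, resection is largely confined to S/G2 for the first two hours after nuclease mRNA transfection and appears in G1 from about four. Other repeats, cell lines and delivery methods may differ, so find your own window. Arrest cells first, deliver a short pulse of nuclease as protein, mRNA or an inducible construct, and collect at zero, one, two, four, six and eight hours. Arresting first also excludes single-stranded DNA inherited from the previous cycle. Run cycling cells alongside and check for comparable damage with γH2AX, since a negative cell may simply be uncut. Choose the earliest time when both groups are clearly damaged and S/G2 signal exceeds background. If G1 is still negative, that gives you a usable baseline. If both rise together, report G1 resection as a result in its own right.

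At every time, use the catalytically dead nuclease to define background, with identical BrdU labelling and matched cell cycle phase and expression level. Measure integrated BrdU intensity within the repeat, located with an independent marker, and set positivity at about the 99th percentile of that control. Add active nuclease with MRE11 inhibition or CtIP depletion to define the resection-dependent range, expecting some residual signal. A sample without BrdU gives antibody background, and an acid-denatured sample confirms equal incorporation. Label for a full cycle before any arrest, typically with 10 µM BrdU for 24 hours, since arrested cells will not incorporate it.

Should you still need a biological negative, G1 cells fixed two hours after 2 to 5 Gy of X-rays should show little native BrdU staining. For a more quantitative fallback, use restriction-based qPCR to measure resection beside a single-copy cut, where G1 levels should be much lower.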